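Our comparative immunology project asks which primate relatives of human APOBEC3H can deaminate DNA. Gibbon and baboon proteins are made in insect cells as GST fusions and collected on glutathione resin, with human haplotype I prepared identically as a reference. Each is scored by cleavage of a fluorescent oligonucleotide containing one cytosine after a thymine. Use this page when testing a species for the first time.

1. Leave every protein on its resin and assay straight after washing. The human reference can become undetectably weak when eluted, and it also fades on beads at 4°C. A negative eluate cannot establish inactivity.
2. For those washes, use cold PBS with 250 mM NaCl, with and then without 1% Triton X-100, to clear lysate proteins.
3. Resuspend to 50% in reaction buffer: 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Check for equal enzyme by stained gel, since expression varies.
4. Agitate 18 µL with 2 µL of 1 µM oligonucleotide for two hours at 37°C, so the beads cannot settle.
5. Expose the supernatant to uracil DNA glycosylase, then alkali, to cut deaminated strands. From a denaturing gel, calculate background-corrected product/(product + remaining substrate).
6. Include catalytic mutant and no-glycosylase tubes to reveal contamination, and uracil-containing DNA with beads to verify detection.
7. Compare matched beads and eluate before moving any species into solution. For these other proteins, elution loss is only a possibility.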